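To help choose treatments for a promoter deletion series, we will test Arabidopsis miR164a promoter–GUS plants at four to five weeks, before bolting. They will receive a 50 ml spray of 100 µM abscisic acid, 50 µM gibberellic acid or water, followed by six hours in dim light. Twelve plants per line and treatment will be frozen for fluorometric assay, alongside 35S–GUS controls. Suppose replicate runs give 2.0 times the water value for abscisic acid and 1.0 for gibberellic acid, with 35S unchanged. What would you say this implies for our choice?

A deletion series needs a treatment that gives a reproducible response whose loss can be mapped. The first question is whether the doubling could come from something other than promoter activation. Wetting, handling, dim light and freezing are shared with the water control. Any ethanol or alkali used to dissolve the hormones is not shared, but ordinary stocks leave only about 0.1 percent solvent, which is unlikely to double GUS. Abscisic acid also closes stomata and alters metabolism, but it would have to halve extractable protein or double enzyme recovery within six hours to explain the result. That is implausible, and the unchanged 35S–GUS values argue directly against it.

The second question is whether enough hormone entered. Water beads on the cuticle and much of a spray runs off, but these are substantial, conventional doses, and the abscisic acid response shows that its delivery was adequate. Dim light also limits its photoisomerization. Gibberellic acid uptake is not demonstrated, and the 35S control cannot demonstrate it. In addition, GUS is stable, so a weak or slow induction, or a repression, could be hidden by the existing enzyme pool. This limits what the value of 1.0 says about gibberellin biology, but does not make that treatment useful under these conditions. The same stability means that a doubling in six hours probably understates the transcriptional response to abscisic acid.

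The results support choosing 100 µM abscisic acid with the six-hour protocol. Each deletion line should be compared with its own control spray, ideally solvent-matched, with the full-length promoter included as the twofold benchmark. Gibberellic acid can be left out and described as giving no detectable response at this dose and time.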